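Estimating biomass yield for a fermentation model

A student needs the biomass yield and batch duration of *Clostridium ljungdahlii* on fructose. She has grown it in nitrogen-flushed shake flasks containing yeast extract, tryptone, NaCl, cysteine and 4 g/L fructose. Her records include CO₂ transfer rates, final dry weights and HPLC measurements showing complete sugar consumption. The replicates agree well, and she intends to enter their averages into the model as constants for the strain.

The usual calculation divides biomass by sugar consumed, which assumes that sugar set the amount of growth. In this medium, iron probably runs out first. Expect the calculation to miss a third or so of the attainable biomass, and the batch to take up to about twice as long as necessary.

Consider how the curve forms. While nutrients suffice, cells multiply and CO₂ output rises exponentially. When iron runs short, existing enzymes keep working but little new capacity is built. The rate flattens, yet the sugar still disappears, identically in every replicate.

Suppose each micromole of iron supports b millimoles of CO₂ before this happens. With background iron F and added iron x, both in µM, cumulative CO₂ at plateau onset, in mmol/L, is

Q = b(F + x) = a + bx.

Thus F = a/b. The plateau vanishes when Q reaches the expected total CO₂, T, so the required supplement is (T − a)/b. At two CO₂ per fructose, 4 g/L gives T ≈ 44 mmol/L.

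The procedure follows from this.

1. Look for a flat rate while fructose remains.
2. Run a sugar-free control without carryover, to identify any early peak due to complex ingredients.
3. Double yeast extract and tryptone, separately and together. A later plateau suggests that they carry the limiting nutrient.
4. Add candidates singly from one preculture, starting with iron(II), and compare salts at equal metal concentration. If none helps, test pH and product inhibition.
5. Add 0, 5, 10 and 20 µM iron and fit Q against x. Exclude cultures without a plateau, which give only lower bounds. For 20 µM, use 5.6 mg/L iron(II) sulfate heptahydrate.
6. Confirm that the calculated supplement keeps the rate rising until sugar exhaustion, then remeasure yield and duration.

The fit needs rechecking for new ingredient lots or sealed bottles, and it does not cover growth on gas.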